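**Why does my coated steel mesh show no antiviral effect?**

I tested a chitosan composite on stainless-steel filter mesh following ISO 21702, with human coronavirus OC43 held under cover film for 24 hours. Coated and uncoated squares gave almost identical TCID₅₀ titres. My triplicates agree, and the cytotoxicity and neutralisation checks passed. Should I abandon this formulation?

**Best answer**

Bare stainless-steel filter can itself cut recoverable OC43 by four to five log during a wet day, so matching it does not make your coating inactive. Repeat with three empty sterile plastic dishes, matching inoculum, film, incubation and recovery. Subtract the bare mesh's mean log titre from the plastic's to separate steel activity from natural decay. If that gap is large, retest with uncovered drops dried for about three hours, crediting the coating only if bare mesh then stays near plastic. Evidence across steels is thin, so check your own mesh.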